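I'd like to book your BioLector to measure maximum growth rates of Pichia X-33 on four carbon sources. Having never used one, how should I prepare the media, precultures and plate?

I would run all four carbon sources in one 48-well FlowerPlate, using buffered minimal medium with histidine and exponentially growing precultures. Although sold as wild type, X-33 has a partly defective His4 and grows more slowly without histidine, so omitting it risks underestimating your maximum rates. If you need wild-type values, use Y-11430 (CBS7435), since X-33 carries other mutations too.

For the media, use 1.34% YNB with ammonium sulfate and without amino acids, 40 mg/L L-histidine, 0.4 mg/L biotin and 100 mM potassium phosphate at pH 6.0. Filter sterilize it, since particles disturb the scattered light signal. Add each substrate at equal carbon, equivalent to about 5 g/L glucose, to keep oxygen demand manageable. If methanol is one of them, 0.5% v/v is a good start.

Grow three separate colonies overnight, then transfer each into the same medium, including histidine, with each test substrate so that adaptation doesn't distort your rates. Harvest at an OD600 of about 1 to 3, allowing an extra day for methanol, and resuspend in fresh medium.

For the plate, these settings are a sound starting point:

- Fill each well with 800 µL at an OD600 of 0.1 to 0.2.
- Run the three precultures in triplicate on each substrate. Use four of the remaining wells for medium blanks and eight for cultures with double the histidine, to confirm that more doesn't raise the rate.
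- Seal with the gas-permeable, evaporation-reducing foil, and keep fingers off the optical bottom.
- Use 30 °C, 1,200 rpm and humidity control, reading every 10 to 15 minutes for 48 hours, or 72 for slow substrates.
- Choose a plate with oxygen and pH optodes for the first run to confirm that neither limits growth. Plain plates are cheaper for repeats.

Scattered light is not OD, so measure a dilution series of your cells at the same volume, speed and gain to find the linear range. Subtract the blanks and fit the natural log of the signal over at least two doublings, ignoring the noisy early readings. If that window is too short, double the substrate, except for methanol, which can become inhibitory. Scale the histidine with the substrate, and report the dose with your rates.

When booking, allow three days and confirm who supplies the plates and foils. Keep the plate packaging, because you will need its lot information for optode calibration.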